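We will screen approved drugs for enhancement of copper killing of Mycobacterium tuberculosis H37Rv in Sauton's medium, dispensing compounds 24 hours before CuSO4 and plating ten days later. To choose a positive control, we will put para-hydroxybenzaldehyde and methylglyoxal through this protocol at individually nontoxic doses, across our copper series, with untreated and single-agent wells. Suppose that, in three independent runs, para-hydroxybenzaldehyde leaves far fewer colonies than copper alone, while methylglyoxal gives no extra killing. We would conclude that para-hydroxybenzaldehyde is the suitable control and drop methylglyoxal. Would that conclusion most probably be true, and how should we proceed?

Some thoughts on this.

A positive control has to enhance copper killing reliably under the conditions of the screen. The proposed comparison tests exactly that, with the same strain, medium, order of addition and plating time.

The methylglyoxal result deserves thought first. This compound is reactive and can be detoxified by cells, so much of it could disappear in the 24 hours before copper arrives. It might therefore sensitize the bacteria if added together with copper, despite failing here. That would undermine a general claim that methylglyoxal cannot enhance copper killing, but it would not rescue it as a control for a screen that includes the delay.

The para-hydroxybenzaldehyde result could mislead if the compound killed on its own, but the nontoxic dose and single-agent wells address that. An unlucky copper concentration is covered by the series, and three independent runs make chance an unlikely explanation for a large drop in colonies. Sauton's medium lacks the albumin that binds copper in common supplemented media, so the size of the effect may be specific to it, but the screen uses that same medium. Nor does the control need to share a mechanism with the eventual hits to show that the assay detects enhancement.

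The conclusion would most probably be true. Adopt para-hydroxybenzaldehyde, drop methylglyoxal from this protocol and proceed with the screen, using a copper concentration from the series at which copper alone kills little and the combination gives a clear reduction.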